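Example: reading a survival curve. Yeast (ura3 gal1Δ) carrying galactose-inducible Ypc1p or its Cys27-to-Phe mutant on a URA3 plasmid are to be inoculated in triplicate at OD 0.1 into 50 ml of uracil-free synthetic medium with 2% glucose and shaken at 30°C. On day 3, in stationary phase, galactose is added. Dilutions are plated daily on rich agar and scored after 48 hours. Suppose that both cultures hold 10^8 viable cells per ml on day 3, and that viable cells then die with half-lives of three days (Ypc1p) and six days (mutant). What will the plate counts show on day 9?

Six days separate day 3 from day 9, giving two half-lives for the Ypc1p culture and one for the mutant. Whether colony counts follow that decline depends on what the additions and handling do to the cells.

Galactose is a potential food as well as an inducer, and feeding a stationary culture could produce regrowth that masks death. These cells, however, lack the Gal1 galactokinase, so they can neither grow on galactose nor accumulate toxic galactose-1-phosphate. Gal3 remains available to sense the sugar, and the repressing glucose will have been consumed well before day 3.

Rich agar removes selection for the plasmid, but a cell that loses it after plating still forms a colony, as a viability assay requires. Growth in uracil-free medium limits plasmid-free cells beforehand, and they cannot take over the culture without uracil. Continued expression is also unlikely to kill cells on the plate, since the galactose is greatly diluted and the glucose in standard rich agar represses the promoter.

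The 48-hour incubation could miss aged cells that resume growth slowly. With a doubling time of roughly 90 minutes, a visible colony of about a million cells takes some 30 hours, leaving around 18 hours for recovery. A few stragglers may be missed, but erasing the expected difference would require half of the mutant's survivors to go uncounted while the Ypc1p survivors all appeared. Nothing here suggests such a selective delay.

The day 9 plates should therefore show about 2.5 × 10^7 colony-forming units per ml for Ypc1p and 5 × 10^7 for the mutant, or 25% and 50% survival. Plating 0.1 ml of a 10^-4 dilution would give about 250 and 500 colonies respectively, so the mutant will have twice as many survivors.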